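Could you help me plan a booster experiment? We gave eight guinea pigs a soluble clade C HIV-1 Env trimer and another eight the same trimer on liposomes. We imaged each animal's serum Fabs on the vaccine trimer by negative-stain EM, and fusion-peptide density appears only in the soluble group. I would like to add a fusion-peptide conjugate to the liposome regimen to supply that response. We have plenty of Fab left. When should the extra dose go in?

Before scheduling it, check that the response is missing. The vaccine trimer alone can leave antibodies undetected, especially at conserved gp41 sites, possibly because dominant responses obscure them. Choose a related, native-like trimer that the animals never received, that conserves the fusion peptide and that binds their sera. Complex all sixteen Fab samples separately with each trimer, keeping conditions and particle counts comparable. Compare groups on each probe and on each animal's combined epitopes. If the gap closes, the liposomes already elicit these antibodies, and you should reconsider what the extra dose is for.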